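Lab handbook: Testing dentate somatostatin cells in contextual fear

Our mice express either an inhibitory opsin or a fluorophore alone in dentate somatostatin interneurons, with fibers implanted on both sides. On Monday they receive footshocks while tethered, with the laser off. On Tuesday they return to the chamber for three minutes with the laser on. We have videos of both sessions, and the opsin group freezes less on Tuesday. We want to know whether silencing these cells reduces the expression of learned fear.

1. Confirm when light was delivered, because this decides the analysis. Silencing hippocampal somatostatin cells during shocks can leave a memory that emerges when the same cells are silenced again, so a laser-off test can make it look absent. That design calls for off-on-off tests in both the training context and a novel one, in counterbalanced order. Our mice learned with the laser off. Silencing could not have become part of what they learned, so proceed with the ordinary group comparison.

2. Verify expression, fiber placement, and effective silencing. Decide exclusions without seeing the freezing scores, so that the outcome cannot influence which mice remain.

3. Compare Monday's baseline movement and post-shock freezing between groups. A difference that preceded illumination cannot be attributed to Tuesday's silencing.

4. Score Tuesday's videos blind to group, using one freezing criterion throughout to avoid bias. For each mouse, calculate percent freezing as 100 × seconds frozen / 180.

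5. Subtract the fluorophore group's mean from the opsin group's mean, and report the difference with a confidence interval. Count each mouse once. Identically illuminated controls account for tethering, visible light, and heating.

6. Check locomotion under the same illumination in a neutral arena. A manipulation that makes mice run can lower freezing without affecting memory.

7. If the groups trained similarly, general movement is unchanged, and the reduction is reliable, report that silencing reduced the expression of contextual fear. The conclusion concerns the test session, since learning took place with the cells undisturbed.

Revisit the first step if a future protocol moves illumination into conditioning. Recovery of freezing by repeating a manipulation has been mixed across labs, so you would need to check it in that preparation. The present experiment needs no reinstatement sessions.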